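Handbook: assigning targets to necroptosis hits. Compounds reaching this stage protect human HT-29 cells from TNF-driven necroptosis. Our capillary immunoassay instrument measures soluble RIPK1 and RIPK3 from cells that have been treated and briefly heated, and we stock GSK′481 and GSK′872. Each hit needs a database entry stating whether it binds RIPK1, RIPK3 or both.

The stocked RIPK3 reference, GSK′872, is unsuitable as a cellular thermal shift (CETSA) control. It binds purified RIPK3, yet the endogenous protein's curve overlaps with vehicle. That knowledge comes from limited western blot work, but do not count on capillary detection to reveal a shift.

1. Obtain recombinant human kinase domains first, because GSK′872 does respond with purified RIPK3.
2. Melt 6–12 µg protein in 25 µl with SYPRO Orange, from 25 to 80 °C at 1 °C per minute. Titrate hits threefold from 30 µM. A melting temperature above vehicle indicates binding, and 30 µM GSK′872 shows that the RIPK3 assay works.
3. Confirm by ADP-detection kinase assay, since binding need not mean inhibition. Define complete RIPK3 inhibition with 1 µM GSK′872.
4. Use the capillary instrument for cellular RIPK1 engagement, where GSK′481 provides a working control.
5. Enter "probably spares the RIPK3 kinase domain" only if the hit neither shifts nor inhibits purified RIPK3 while GSK′872 does both. Relying on unchanged cellular curves could misfile dual inhibitors as selective.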